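Dear student,

A plate of bacteria stressed by fatty acid overproduction can still be sprouting colonies on its fifth day. Injured cells probably resume growth after uneven pauses, so anyone counting on the first morning writes off cells that are alive.

Certain mutants of the parasite Toxoplasma suffer the same injustice. They survive the drug atovaquone, but need about twelve days to make visible holes in a layer of host cells, and are usually scored within seven. Both are judged at a pace that only thriving organisms keep. That brings me to your plan.

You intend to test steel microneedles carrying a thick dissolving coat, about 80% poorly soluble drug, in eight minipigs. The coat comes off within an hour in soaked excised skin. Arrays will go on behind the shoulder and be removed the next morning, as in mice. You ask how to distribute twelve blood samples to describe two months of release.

Your calendar rests on an interval adopted from faster models, which can cut a slow process short and make it seem feeble. Your coating is the late colony, and next-morning removal is the premature count. Whatever remains on the steel leaves the animal, so you could collect weeks of blanks and reject a useful coating.

Dissolving tips of similar composition can take days in living minipigs, despite taking hours on the bench, and early removal leaves hardly any depot. Coatings may behave similarly. Before booking bleeds, compare 24, 48 and 72 hours in live minipigs, inspecting and assaying the used arrays. Select the shortest tolerated wear at which the coat is shed, leftover drug levels off and exposure continues. Then sample just before removal, soon afterward, daily for a week and weekly thereafter, which will take more than twelve samples.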